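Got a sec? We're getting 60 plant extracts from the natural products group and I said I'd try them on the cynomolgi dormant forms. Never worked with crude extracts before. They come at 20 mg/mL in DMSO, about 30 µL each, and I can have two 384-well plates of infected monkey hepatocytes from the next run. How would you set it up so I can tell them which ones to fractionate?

I'd screen all 60 at 50 and 10 µg/mL, in duplicate on each plate, and pick extracts that remove hypnozoites while sparing hepatocytes. Four wells per dose helps with low counts, and the lower dose rescues extracts that are toxic at 50.

1. Leave the outer ring filled with medium. Each plate then holds 240 test wells and 68 controls, mostly scattered DMSO wells, plus about 12 with 200 nM nigericin or your usual hypnozoite killer. A few with a PI4K inhibitor such as KDU691 will show what schizont-only activity looks like. Change the layout between plates.

2. Warm, mix and spin the stocks, then make a 4 mg/mL dilution in DMSO. Dosing both at 1:400 gives your two concentrations in 0.25% DMSO. Without nanolitre dispensing, dilute into medium just before use. About 10 µL of each stock should cover the screen.

3. Let the hypnozoites establish, then dose with fresh medium on days 5, 6 and 7. Keep your usual antibiotics and watch for contamination and precipitate. Fix around day 10 to 12 if your monolayers last, since killed parasites take time to clear.

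4. Stain for parasite HSP70 and DNA, and count small forms, schizonts and hepatocyte nuclei separately. Look at the images for every hit, because plant pigments fluoresce and can hide or mimic parasites.

5. Shortlist extracts giving roughly 60% or more hypnozoite reduction on both plates, clearly beyond the DMSO scatter, with nuclei above 80% of control. Favour those also active at 10 µg/mL.

If this system usually gives fewer than about ten hypnozoites per well, put all eight wells at 20 µg/mL instead. If you have spare uninfected hepatocytes, a toxicity test beforehand lets you adjust the doses.

Confirm the best five or so with a dose response in the next run before anyone fractionates. Also retest extracts that cost about 20% or more of the nuclei at their lowest dose, diluted tenfold and hundredfold, even if hypnozoite counts didn't fall. With vivax, toxic doses can leave damaged parasites uncleared and hide activity. That may not hold for cynomolgi, and most will prove simply toxic. Ask the chemists for tannin-depleted samples of your hits too, as tannins are common nuisance hits.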